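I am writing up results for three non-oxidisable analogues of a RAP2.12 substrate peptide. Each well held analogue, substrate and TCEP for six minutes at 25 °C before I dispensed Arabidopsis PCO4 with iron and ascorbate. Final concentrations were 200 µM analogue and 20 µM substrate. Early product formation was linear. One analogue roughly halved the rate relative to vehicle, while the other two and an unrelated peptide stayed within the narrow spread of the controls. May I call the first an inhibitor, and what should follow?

You may call it an inhibitor under these conditions and proceed to a dose-response. Substrate analogues can give misleading rates when PCO4 meets them before it meets substrate, because that head start can make the enzyme several times faster than its control. During your six minutes, the wells contained no enzyme. PCO4 encountered both peptides at once, so the ordinary comparison with vehicle applies and the screen needs no repeating.

Report R = initial rate with analogue / initial rate with vehicle, along with the replicate scatter. Your value of about 0.5 lies outside the control spread, and the unchanged rate with unrelated peptide argues against a general effect of adding peptide.

Next, titrate the analogue above and below 200 µM as solubility permits. Keep substrate at 20 µM, match the vehicle throughout, and continue to start with enzyme. Fit an IC50 if the range covers enough of the curve. Describe the other two analogues as showing no detectable inhibition at the concentration tested, since an unchanged rate does not rule out binding.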